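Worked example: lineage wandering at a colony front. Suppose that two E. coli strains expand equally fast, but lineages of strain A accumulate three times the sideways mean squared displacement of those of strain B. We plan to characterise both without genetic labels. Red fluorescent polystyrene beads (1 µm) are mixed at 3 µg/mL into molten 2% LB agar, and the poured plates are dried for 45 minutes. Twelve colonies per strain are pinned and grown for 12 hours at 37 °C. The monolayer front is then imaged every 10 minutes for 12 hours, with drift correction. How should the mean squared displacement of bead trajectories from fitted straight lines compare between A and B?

A bead reports lineage wandering only if it lies loose on the surface, where advancing cells can push it along. These beads were mixed into molten agar, which sets around them with pores far smaller than 1 µm. The colony therefore grows over them, and drying does not free them. After drift correction, their apparent motion will be mostly localisation error, which is unrelated to lineage wandering. To obtain useful tracks, spread the bead suspension onto plates that have already set, and then dry them before pinning.

As prepared, A and B should give similar mean squared displacements near the noise floor, and the threefold difference will not appear.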